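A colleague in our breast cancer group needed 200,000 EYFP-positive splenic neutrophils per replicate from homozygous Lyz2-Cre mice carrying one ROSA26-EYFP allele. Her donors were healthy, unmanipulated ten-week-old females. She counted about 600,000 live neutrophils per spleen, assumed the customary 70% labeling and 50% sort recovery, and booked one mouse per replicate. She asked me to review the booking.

Her estimate is reasonable. Customary rates can fail inside tumors, even with homozygous Cre. In mammary tumors, as few as a fifth of neutrophils and half of monocytes, macrophages and CD11b+ dendritic cells may be labeled, while lung labeling stays higher. Reports vary, so anyone sorting tumors should measure this locally.

Her donors are healthy, however, and the usual 60–80% applies to their splenic neutrophils. Expected yield is 600,000 × 0.7 × 0.5 = 210,000 cells. She can proceed with one mouse per replicate, although the margin is slim.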